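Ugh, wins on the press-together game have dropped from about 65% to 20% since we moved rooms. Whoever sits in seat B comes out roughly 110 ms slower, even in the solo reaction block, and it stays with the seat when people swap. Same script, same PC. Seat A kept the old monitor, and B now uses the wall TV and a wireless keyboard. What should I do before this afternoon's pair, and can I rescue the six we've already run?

Seat B almost certainly has hardware lag, probably mostly from the TV's picture processing, with some from the wireless keyboard. Before this afternoon, give B a wired keyboard and a monitor matching A's. If you're stuck with the TV, select Game or PC mode and turn off motion smoothing, or have both people watch the old monitor.

Then do about 30 solo trials in each seat yourself, looking for medians within roughly 20 ms. If a gap remains, swap keyboards to see whether it follows them. Filming both screens together at 240 frames per second gives you the display lag. Measure the bad setup before changing any settings, because you'll need that number for the rescue.

The six pairs are partly recoverable. Subtract the measured total lag from B's RTs, or use the 110 ms solo estimate, and rescore, recalculating the threshold if it depends on RT. Try 20 ms either side to see whether the result holds. However, they saw mostly losses and may have adjusted their timing or lost motivation, which rescoring can't undo. I'd keep their corrected solo data, report their joint trials separately, and replace them in the main sample if you can.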